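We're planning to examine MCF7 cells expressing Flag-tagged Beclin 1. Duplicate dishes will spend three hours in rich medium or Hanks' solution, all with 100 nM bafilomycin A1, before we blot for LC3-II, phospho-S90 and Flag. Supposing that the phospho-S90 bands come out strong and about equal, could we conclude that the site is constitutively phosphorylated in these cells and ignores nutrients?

"Constitutive" describes cells left alone, and every dish here contains something added for the sake of measurement. Such additions can reset a living system, while comparisons among treated samples conceal the shift. In fly pupae, the actin reporter Utrophin-GFP slows migrating fat cells, so filming only labeled animals gives a false idea of ordinary speed.

Your counterpart to the reporter is bafilomycin, though it pushes its readout upward. The standard flux treatment induces S90 phosphorylation even in fed cells, probably by generating reactive oxygen species. Drug and starvation effects need not add, so similar bands could hide a substantial nutrient response. That result would not support either conclusion.

Include both media without bafilomycin, and calculate phospho-S90 over total Beclin 1. Only a high fed value that stays unchanged on starvation in those lanes would support your interpretation. To investigate the drug's contribution, pretreat separate fed dishes with 5 mM N-acetylcysteine for one hour, then incubate with or without bafilomycin. An oxidatively induced band should disappear. Since antioxidants may themselves alter autophagy, take your nutrient comparison from dishes that received neither compound.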